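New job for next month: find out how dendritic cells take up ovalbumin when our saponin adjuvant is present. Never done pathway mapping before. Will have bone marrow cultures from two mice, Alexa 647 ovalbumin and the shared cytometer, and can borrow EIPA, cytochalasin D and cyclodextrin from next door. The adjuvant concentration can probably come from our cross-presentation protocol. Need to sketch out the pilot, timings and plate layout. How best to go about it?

I'd use the pilot to establish whether saponin changes uptake and which inhibitor doses the cells tolerate alongside it. Use day 7 or 8 GM-CSF cultures at 100,000 cells per well, with one round-bottom 96-well plate per mouse.

Give one row each to vehicle, EIPA (25 and 50 µM), cytochalasin D (1 and 5 µM) and methyl-beta-cyclodextrin (2 and 5 mM). Use three columns each for ovalbumin alone and ovalbumin plus adjuvant at your cross-presentation dose, a third and a tenth of it. The eighth row takes unstained, adjuvant-only and single-stain controls. Match DMSO throughout, and keep a separate plate on ice, with and without adjuvant, for surface binding.

Pretreat for 30 minutes in serum-free medium, then pulse with 5 µg/mL ovalbumin for 30 minutes. Keep EIPA and cytochalasin present, but wash cyclodextrin out first, as it can strip cholesterol from the adjuvant. Saponins need membrane cholesterol too, so inhibition there won't identify a pathway.

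Add propidium iodide (PI) to every treatment group for the pulse's last five minutes. Saponins form pores, and an inhibitor tolerated alone might worsen the damage, letting ovalbumin leak in and masking inhibition.

Wash three times cold, then stain for CD11c and MHC II. Compare median fluorescence in PI-negative dendritic cells after subtracting the ice control, relative to the same inhibitor without adjuvant. Keep doses where under about 5% of all cells are PI-positive and the inhibitor adds no damage. Allow about five hours.

Sensitivity to both EIPA and cytochalasin suggests macropinocytosis, which you can confirm with 70 kDa dextran. If inhibition fails only where PI rises, rely on lower adjuvant doses that still stimulate uptake. If uptake resists both in intact cells, try mannan at 1 to 3 mg/mL, since low-dose ovalbumin enters largely through the mannose receptor.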